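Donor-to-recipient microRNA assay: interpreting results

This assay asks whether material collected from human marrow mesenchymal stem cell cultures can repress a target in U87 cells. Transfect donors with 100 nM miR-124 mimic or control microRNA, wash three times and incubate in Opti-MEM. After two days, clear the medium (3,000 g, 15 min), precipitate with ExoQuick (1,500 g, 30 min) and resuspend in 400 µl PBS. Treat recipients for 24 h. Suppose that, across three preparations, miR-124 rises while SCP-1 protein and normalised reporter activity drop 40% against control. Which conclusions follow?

The three readouts support one another. A rise in miR-124 alone could represent RNA stuck to cells or trapped in endosomes, but reductions in both endogenous SCP-1 and normalised reporter activity indicate that some reached the cytoplasm and engaged the silencing machinery.

One concern is that residual ExoQuick polymer, or co-precipitated protein, could disturb the recipients. Both are probably present, but the control preparation passes through the same transfection and precipitation. To explain the result, they would have to differ enough between preparations to lower both SCP-1 and a normalised reporter by 40%. That is much less likely than the action of a microRNA known to target SCP-1.

A second concern is the identity of the carrier. ExoQuick collects vesicles, protein-RNA complexes and potentially transfection complexes that survive washing or are later released by the donors. Starting from 100 nM mimic, even a small carried-over fraction could be active, so this is a realistic contributor. It would undermine a claim that exosomes delivered the RNA, or that the cells packaged it. The stated question, however, is only whether material collected from the cultures can repress a target, and any of these carriers would satisfy it.

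The supported conclusion is therefore that precipitable material from miR-124-transfected stem cell cultures raises miR-124 in U87 cells and represses SCP-1 by about 40% relative to matched control material, most plausibly by delivering functional mimic. The assay succeeds on its own terms. It does not identify the carrier or show that untransfected cells transfer useful amounts of endogenous microRNA. A further claim about exosomes would need a cell-free mock transfection carried through the procedure, density or size fractionation, and RNase treatment with and without detergent, while a seed-mutant reporter would confirm direct targeting.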